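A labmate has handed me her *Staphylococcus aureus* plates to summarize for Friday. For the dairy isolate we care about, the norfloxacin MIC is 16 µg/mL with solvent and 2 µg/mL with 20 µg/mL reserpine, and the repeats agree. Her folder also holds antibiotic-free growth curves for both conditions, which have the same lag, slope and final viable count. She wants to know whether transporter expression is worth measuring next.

A rushed summary could mistake reserpine's own growth inhibition for an effect on efflux. That is a risk in *Mycoplasma hyopneumoniae*, which grows poorly at 20 µg/mL and should be tested starting at 5. Here, though, the curves show that this staphylococcus is unaffected by the dose she used, so I have no reason to change it. I will take the ordinary ratio, 16 divided by 2, and report an eightfold reduction. That clears the fourfold convention and supports efflux, making expression measurements a reasonable next step.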